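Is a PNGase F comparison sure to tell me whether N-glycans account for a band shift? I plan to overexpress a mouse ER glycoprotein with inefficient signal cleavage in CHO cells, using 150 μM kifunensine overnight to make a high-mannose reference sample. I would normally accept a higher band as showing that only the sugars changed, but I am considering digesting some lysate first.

Yes, provided digestion is complete. Without it, you could approve a reference carrying a second change. Overexpressed human EDEM1 in 293 EBNA cells can stay shifted without its N-glycans after similar treatment, for unknown reasons. For your protein that is only a risk, and mannose remains the first expectation.

Put denatured control and treated samples, each digested and undigested, on one gel, with similar target amounts in neighboring digested lanes. Credit N-glycans if the gap closes. If it persists, extend the digestion to completion, and report any surviving gap as an additional contributor.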